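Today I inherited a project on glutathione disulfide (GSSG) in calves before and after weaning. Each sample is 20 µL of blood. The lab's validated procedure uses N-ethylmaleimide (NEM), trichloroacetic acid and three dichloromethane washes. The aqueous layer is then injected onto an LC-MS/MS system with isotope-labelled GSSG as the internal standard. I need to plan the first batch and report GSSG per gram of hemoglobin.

The dichloromethane makes me pause, because it matters when GSSG is read by glutathione reductase cycling and extract makes up much of the reaction. There it costs about half the rate, probably because dissolved solvent inhibits the enzyme, and chloroform and ethyl acetate cost more. For that assay I would use three five-volume octanol extractions, which keep about 95% without evaporation.

These samples, however, go onto a column and into a mass spectrometer. The measurement involves no reductase, so there is nothing for the solvent to inhibit. I will follow the existing procedure.

1. I will dilute each sample into the NEM buffer immediately, so that reduced glutathione cannot oxidize and inflate the GSSG. I will set aside a little lysate for hemoglobin.
2. I will add the labelled standard early, so that it shares any later losses. I will keep to the specified NEM time, since long exposure slowly modifies GSSG.
3. I will precipitate protein with trichloroacetic acid, centrifuge and collect the supernatant.
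4. I will do the three dichloromethane washes as written. Dichloromethane sinks, so I will keep the upper, aqueous layer each time.
5. I will prepare blanks, calibrators and quality controls the same way, including a spiked portion of calf blood to check recovery.
6. I will run the samples in random order, with both time points from each calf in the same batch, and check retention times and internal standard areas.
7. I will divide each GSSG peak area by its labelled partner's area, read the concentration from the calibration curve, correct for dilution and divide by the hemoglobin concentration.

If the controls meet the lab's usual limits, I will report the values as they stand. They need no correction for enzyme inhibition, and changing the solvent would only mean revalidating a procedure that already suits the job.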